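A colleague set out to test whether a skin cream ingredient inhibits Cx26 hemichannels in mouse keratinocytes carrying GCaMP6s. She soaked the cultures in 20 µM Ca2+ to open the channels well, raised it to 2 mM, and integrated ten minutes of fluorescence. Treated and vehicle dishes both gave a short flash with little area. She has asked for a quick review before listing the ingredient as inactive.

Such traces arise from the cell's entire Ca2+ response. In keratinocytes, an early spike, probably direct influx, can be followed by a slow wave cresting after 2–3 minutes. That wave may be amplification by internal stores, and it contributes most of the integral. Soaking at 20 µM can eliminate it even when the channels work.

Her vehicle dishes lack the wave, so the assay had little room to reveal inhibition. The verdict of inactivity is premature.

She should verify the final 2 mM and repeat with fresh cultures held at 60 µM for 15 minutes at room temperature. Because support for that value is narrow and mouse cells may differ, she should also test neighboring concentrations, each with and without 100 µM flufenamic acid. The right soak retains both phases in vehicle dishes and gives the clearest separation from the blocker.

She can then retest the ingredient, dividing each baseline-subtracted area by the peak rise from a final 0.4 µM ionomycin addition. If no soak yields a wave, dye uptake offers an independent test.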